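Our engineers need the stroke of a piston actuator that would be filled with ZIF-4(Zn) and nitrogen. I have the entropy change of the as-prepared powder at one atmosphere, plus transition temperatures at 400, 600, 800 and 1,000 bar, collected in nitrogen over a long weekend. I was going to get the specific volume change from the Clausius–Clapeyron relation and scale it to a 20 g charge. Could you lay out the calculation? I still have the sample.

The standard route multiplies the initial entropy change by dT/dp, but your two inputs probably describe different materials. Nitrogen penetrates ZIF-4 and can change it lastingly within hours, well short of published amorphization conditions. Expect a transition displaced by tens of kelvin and perhaps half the mass or more inactive, partly as a dense polymorph. Your predicted stroke could be far too long.

First, rescan the used sample at one atmosphere, searching widely for a weak peak, and obtain ΔS(total) per total mass. Run quantitative diffraction above and below that peak. The mass fractions give f = 1 − w(dense) − w(untransformed), and ΔS(active) = ΔS(total)/f.

Next, fit dT/dp to your four pressurized points alone, since decompression probably releases some gas. Calculate Δv = ΔS(active) × dT/dp and compare it with the diffraction volumes. The crystals in your charge change volume by f × 0.020 kg × Δv. Dividing by piston area gives an idealized stroke, before allowing for packing and gas exchange.

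Finally, confirm with timed exposures that the properties have leveled off, and recheck after storage. Do not count on reactivation, which is untested.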